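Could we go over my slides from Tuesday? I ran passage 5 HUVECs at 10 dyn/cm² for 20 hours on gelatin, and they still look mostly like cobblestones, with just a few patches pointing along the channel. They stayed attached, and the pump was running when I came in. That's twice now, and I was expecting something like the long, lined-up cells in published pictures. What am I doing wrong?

You may be doing nothing wrong. Twenty hours at 10 dyn/cm² is borderline for HUVECs, and aligned patches suggest they have started responding. I'd next ramp up over an hour to 15 to 20 dyn/cm² and run for 48 hours, photographing the same central spots at 0, 24 and 48 hours. If the patches spread, they just needed more time or shear.

Check these as you set up, in order:

- The shear may be lower than displayed. Measure the actual flow rate with a slide attached, and check the channel height and viscosity settings (about 0.007 to 0.008 dyn·s/cm² for warm medium).
- The density may be off. Sparse and overcrowded cells both align poorly, so start just confluent, a day or two after seeding. On Tuesday's slides, see whether the aligned patches differ in density from the rest.
- The medium or cells may be limiting. Use complete endothelial medium, and if you see many large, flat cells, thaw a passage 2 or 3 vial.

If you fixed Tuesday's slides, stain with phalloidin and look along the middle, away from the ports. Actin fibres often line up before cell outlines do. If 48 hours at verified shear still gives cobblestones, try another HUVEC lot on fibronectin.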